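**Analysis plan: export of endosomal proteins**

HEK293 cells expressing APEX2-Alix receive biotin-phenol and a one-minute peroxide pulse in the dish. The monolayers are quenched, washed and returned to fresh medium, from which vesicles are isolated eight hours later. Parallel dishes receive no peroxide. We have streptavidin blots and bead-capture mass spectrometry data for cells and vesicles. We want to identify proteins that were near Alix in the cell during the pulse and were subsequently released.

These data arise when proteins acquire a covalent biotin tag inside cells and carry it with them into newly secreted vesicles. The vesicle signal therefore records an earlier intracellular reaction.

Labelling in the dish becomes a problem when the targets are vesicles already floating in conditioned medium. Those can remain undetectably labelled even though they contain APEX2, perhaps owing to dilution, and should be concentrated and pelleted before the reaction. Here, the collection medium was added after the pulse and wash, so no reaction needs to occur in it. Ordinary labelling of the monolayer is correct, and we will analyse the samples as collected.

1. We will verify peroxide-dependent biotinylation in the cell lysates.
2. We will check the vesicle preparations for CD81 and for the absence of calnexin.
3. We will rank captured vesicle proteins by enrichment over the matching samples from dishes without peroxide.
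4. We will report enriched proteins as candidates that lay near the fusion and were later exported, without inferring direct binding to Alix.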